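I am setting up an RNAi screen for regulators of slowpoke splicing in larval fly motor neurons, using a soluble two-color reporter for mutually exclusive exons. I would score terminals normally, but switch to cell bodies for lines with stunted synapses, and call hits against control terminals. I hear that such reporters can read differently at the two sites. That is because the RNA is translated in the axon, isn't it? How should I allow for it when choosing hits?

Local translation is a candidate, but it has not been established, and background glow around cell bodies might also produce the shift. What is clear is that reporters for mutually exclusive cacophony exons favor the dominant exon more at terminals. If slowpoke follows suit, your stunted lines could become false splicing hits. Mix sites only if a few larvae, imaged at both with matched, unsaturated settings in one identified neuron type, show agreement well within your hit threshold. Since cell bodies are available throughout, score every line and control there.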